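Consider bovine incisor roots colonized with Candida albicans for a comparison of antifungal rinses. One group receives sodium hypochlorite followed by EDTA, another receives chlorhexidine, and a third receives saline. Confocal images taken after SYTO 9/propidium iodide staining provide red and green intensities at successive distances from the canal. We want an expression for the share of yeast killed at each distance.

At depth x, let D(x) be red signal from dead yeast and G(x) green signal from live yeast. Our intended index is k = D/(D + G).

However, hypochlorite attacks collagen and EDTA deepens the erosion, leaving dentin that can stain red with no microbes present. Call this contribution B(x). Neglecting green background, we observe

f = (D + B)/(D + B + G).

Subtracting gives

f − k = BG/[(D + G)(D + B + G)].

Three consequences follow.

First, red/total overstates killing wherever background and survivors coexist. Even when D = 0, a B that declines with depth draws a convincing killing curve.

Second, saline specimens lack this damage and cannot estimate B. Measure it in yeast-free roots given each entire treatment, at identical settings, depths and root levels. This also tests whether the effect occurs in your material, as evidence is sparse and supplies no standard correction.

Third, washing cannot undo structural damage, so keep hypochlorite out of preparation. Use saline, sonicated 17% EDTA and ultrapure water.

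To isolate D, magnify and score only yeast cells, excluding tubule rings and diffuse staining. Yeast-free roots must score near zero. Otherwise f remains confounded, and killing must come from culture.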